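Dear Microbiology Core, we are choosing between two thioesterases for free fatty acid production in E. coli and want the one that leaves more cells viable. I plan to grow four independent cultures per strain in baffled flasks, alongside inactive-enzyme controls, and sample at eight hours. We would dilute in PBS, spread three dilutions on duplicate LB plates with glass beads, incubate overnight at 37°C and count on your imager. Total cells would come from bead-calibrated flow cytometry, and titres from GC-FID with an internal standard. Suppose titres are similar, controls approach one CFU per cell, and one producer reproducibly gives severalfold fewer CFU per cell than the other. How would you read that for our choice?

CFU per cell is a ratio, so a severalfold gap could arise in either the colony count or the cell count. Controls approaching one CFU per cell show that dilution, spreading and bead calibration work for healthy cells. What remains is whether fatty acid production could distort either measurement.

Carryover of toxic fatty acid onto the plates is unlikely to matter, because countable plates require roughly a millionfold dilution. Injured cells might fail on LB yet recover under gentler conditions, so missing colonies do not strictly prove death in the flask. They might also recover on LB itself, only late. Would every survivor have made a visible colony by morning? Injured bacteria often have long and variable lags, so an overnight count is the number able to grow multiplied by the fraction that have already appeared. Two thioesterases may release different fatty acids and injure cells differently even at similar titres, so that fraction need not match. The inactive controls lack this stress, and every replicate shares the same deadline, so neither would expose the bias. The strain with severalfold fewer colonies could be dying more, but it could also be recovering slowly with as many survivors, or more.

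The overnight result should therefore not decide the choice. Mark the colonies, keep all dilutions at room temperature protected from drying, and count new arrivals daily. Allow about a week, stopping only when each strain has added none for two consecutive days. Then choose on final CFU per cell, and report the time to reach that plateau separately as a measure of recovery speed.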